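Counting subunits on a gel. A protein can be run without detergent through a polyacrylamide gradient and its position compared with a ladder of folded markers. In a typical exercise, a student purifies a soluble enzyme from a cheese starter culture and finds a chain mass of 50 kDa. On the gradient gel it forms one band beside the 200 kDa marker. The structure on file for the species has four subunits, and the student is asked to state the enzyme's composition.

The band supports only an apparent mass. Migration depends on shape and charge, and complexes can dissociate during the run, so even a hexamer may land beside the expected tetramer. The filed structure cannot settle the matter, because one strain-specific cysteine can alter assembly. Compare the exact sequences, and run SDS-PAGE with and without reductant. Then measure mass independently of shape, using native mass spectrometry or mass photometry at several concentrations, with and without DTT if disulfide-linked chains appear. State each species together with the variant and conditions in which it was found.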